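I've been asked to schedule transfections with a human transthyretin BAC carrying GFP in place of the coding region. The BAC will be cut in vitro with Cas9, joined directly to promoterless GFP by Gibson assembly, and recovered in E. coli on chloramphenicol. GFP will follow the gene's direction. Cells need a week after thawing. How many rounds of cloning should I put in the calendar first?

An insert running with the gene, at this locus, makes me pause. Where cloning passes through a temporary construct, the direction of a part that is later removed can decide whether that construct can be grown. With an rpsL-kanamycin cassette at transthyretin, the gene's direction gives no stable intermediate and the reverse works, for reasons nobody knows. That could wreck a calendar.

But the problem needs a cassette-bearing BAC that bacteria must propagate, and this route never makes one. GFP goes straight in, and it has to follow the gene to report on its promoter.

I have no reversed construct to budget for. I'll schedule one round of assembly, with the ordinary junction PCR, digest and sequencing, and thaw cells a week before the verified DNA is due.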